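A microbiologist would naturally assume that averaging the spectra of several bacteria gives a clearer view of an antibiotic's effect. Yet near the inhibitory dose of some drugs, certain cells shift one way, others shift oppositely, and the rest hold still. The average barely moves, and a susceptible strain looks resistant.

Any figure that blends dissimilar responses can make a large change look slight.

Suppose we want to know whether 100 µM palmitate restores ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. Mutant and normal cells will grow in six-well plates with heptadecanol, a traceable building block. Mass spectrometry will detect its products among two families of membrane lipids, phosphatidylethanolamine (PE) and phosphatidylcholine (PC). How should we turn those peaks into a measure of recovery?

Adding them up would treat the two families as the microbiologist treated the bacteria. Here the trouble is dilution rather than cancellation: palmitate restores the mutant's labeled ether PE almost completely, but leaves its PC unchanged, so a total understates the fold recovery. For unsettled reasons, palmitate also markedly lowers labeled ether PC in normal cells, dragging down the benchmark.

Keep one marker for each family. Label for 24 hours with 40 µM heptadecanol, normalize each marker to its class standard and to protein, and subtract the value from matched unlabeled wells. Judge recovery by the mutant's rise in PE(O-39:7), comparing its level with normal cells both with and without palmitate. Report PC(O-37:4) separately, as a secondary result.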